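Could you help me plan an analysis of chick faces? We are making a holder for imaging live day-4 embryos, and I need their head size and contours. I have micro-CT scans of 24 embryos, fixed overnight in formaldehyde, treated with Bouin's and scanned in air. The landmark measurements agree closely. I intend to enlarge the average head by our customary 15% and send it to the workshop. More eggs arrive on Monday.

Hold the order until you have calibrated with those eggs. Bouin's can shorten soft embryonic mouse heads by about a quarter. If chicks behave similarly, your holder would be too small, however closely the measurements agree.

1. Stage the new embryos and split them between your protocol and overnight 4% formaldehyde with 5% glutaraldehyde, followed by an hour in iodinated contrast agent. In mice, that mixture generally costs under a tenth of linear size.
2. Photograph each head submerged in the same pose when fresh, after fixation and after scanning.
3. Place identical landmarks and calculate centroid size, the square root of their summed squared distances from their centroid.
4. For each protocol, divide the final mean by the fresh mean.
5. Divide your existing dimensions by the Bouin's fraction, assuming similar shrinkage along each axis.

The mouse divisor of 0.735 is only a placeholder, since findings differ between laboratories and your species needs its own check.

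Enlarging cannot repair distorted contours. Superimpose each head's fresh and processed landmarks, and model the holder on the protocol that changes them least.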